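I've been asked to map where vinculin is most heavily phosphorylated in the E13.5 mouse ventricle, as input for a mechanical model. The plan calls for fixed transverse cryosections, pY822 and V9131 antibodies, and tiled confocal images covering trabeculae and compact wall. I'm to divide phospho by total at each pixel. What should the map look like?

That division assumes my denominator includes my numerator. But a probe needs a particular feature, and versions of the target without it drop out of the count. I remember the DNA test for livestock-associated Staphylococcus aureus: built around one lineage, it misses another in China and undercounts animal strains.

V9131 is my narrow test, and pY822 is the missing lineage. In developing mouse heart, that form is mostly in cytoplasmic puncta, which V9131 and V4505 both fail to label. Altered conformation might explain it, though that's unproven. So I expect huge, unstable ratios inside cells and low ones at adhesions. The modellers would take those for fractions phosphorylated, when the channels report different pools.

I'll map background-subtracted pY822 intensity instead, over the whole alpha-actinin-positive area, with thresholds from negative controls. For localisation I'll add N-cadherin and divide mean junctional by mean cytoplasmic phospho-signal. Since overlap can't authenticate the puncta, I'll request non-phosphorylatable Y822F sections and check that they disappear there.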